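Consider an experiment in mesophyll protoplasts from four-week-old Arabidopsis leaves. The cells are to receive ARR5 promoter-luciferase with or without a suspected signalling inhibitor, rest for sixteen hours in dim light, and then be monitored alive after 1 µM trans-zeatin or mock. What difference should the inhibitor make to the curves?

Notice that the measured protein can be synthesised throughout a long unstimulated period. Wherever a readout persists, earlier production may swamp the increment under study. Any luciferase stockpiled by these leaf cells would narrow the relative gap between zeatin and mock, so a real inhibitor might appear to do almost nothing.

That forecast is tentative, since it comes from one dark-grown suspension culture. There, overnight waiting obscures most induction, probably through accumulation. The working method is to read from about hour six and to co-express ARR2, without which the response remains too slight to measure inhibition well.

Test both choices in mesophyll cells before adding the candidate. Start parallel samples at six, eight and sixteen hours, with and without 1 µg ARR2 plasmid per 200,000 protoplasts. If leaf cells behave alike, the early ARR2 samples should show the clearest excess over mock. Use whichever condition separates the curves most reproducibly.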